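A quick look at a cytometry plot can suggest that mouse immune cells lack the protein LRRK2, because a stain that works on human cells leaves them level with knockouts. They do make it, but probably too little for that stain.

A feeding rat that ignores paw-testing filaments on its chin can likewise be misjudged as numb, although stiffer filaments make it withdraw. Tests fitted to a responsive target can score a lesser response as none.

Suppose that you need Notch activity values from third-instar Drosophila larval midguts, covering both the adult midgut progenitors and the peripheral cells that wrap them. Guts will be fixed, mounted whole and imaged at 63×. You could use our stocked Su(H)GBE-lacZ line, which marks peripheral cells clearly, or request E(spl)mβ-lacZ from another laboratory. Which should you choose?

Peripheral cells, like the human cells and the paw, vouch only for the easy target. The enclosed progenitors could signal weakly and be recorded as inactive. Since we want natural levels, we must improve detection instead of pressing harder.

In adults, mβ detects low stem cell Notch activity that Su(H)GBE-lacZ misses, alongside much brighter enteroblasts. That makes it the better candidate, pending validation in larvae.

1. Request E(spl)mβ-lacZ and stain it beside reporter-free guts.
2. Identify cells independently of β-galactosidase, and measure within eroded masks to limit spillover from bright neighbours.
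3. Subtract the median of matching reporter-free cells.
4. Accept a weak progenitor signal as Notch activity only if Notch RNAi abolishes it.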